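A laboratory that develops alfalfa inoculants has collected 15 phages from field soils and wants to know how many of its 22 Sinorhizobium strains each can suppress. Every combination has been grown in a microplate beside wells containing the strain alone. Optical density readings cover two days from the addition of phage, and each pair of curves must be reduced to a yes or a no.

Let C(T) and I(T) be the control and infected areas accumulated by time T. Until lysis or growth inhibition begins, the curves coincide, so R(T) = I(T)/C(T) = 1. If they separate only after the control plateaus, stopping at that plateau necessarily reports no effect. The window must therefore extend beyond it. Fix it at 0–24 hours and answer yes when R is below 0.8 and outside control variation. Because area blends timing with extent, report speed separately as the first T with R(T) below 0.8. Twenty-four hours is only a working choice, so check these slower hosts' second day for continuing decline.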